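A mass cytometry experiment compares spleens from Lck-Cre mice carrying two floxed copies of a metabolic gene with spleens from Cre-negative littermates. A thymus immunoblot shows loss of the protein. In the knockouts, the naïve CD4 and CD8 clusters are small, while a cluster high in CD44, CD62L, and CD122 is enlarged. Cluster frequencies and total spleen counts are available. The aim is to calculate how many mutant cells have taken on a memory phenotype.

Genotype each population before counting it as mutant. From fresh young and aged spleens, sort naïve, CD62L−CD44+, and CD62L+CD44+ cells of both lineages, and run PCR distinguishing floxed from deleted alleles.

The need follows from how a cluster fills. Suppose a fraction e of thymocytes escapes deletion. If each escapee leaves W descendants in the cluster and each mutant leaves M, the undeleted share is

p = eW / [eW + (1 − e)M].

When mutants persist and divide poorly, M falls. The resulting lymphopenia raises W and makes the dividing escapees CD44-high. Thus p can approach 1 even with e below 1%, sometimes in young mice with normal CD44-high frequencies. The thymus blot reflects only e, and memory markers can appear on either genotype, so neither gives p.

If both bands appear, use qPCR. Let ΔCt be the floxed exon's Ct minus that of an unaffected locus, and subtract the ΔCt of Cre-negative floxed cells to get ΔΔCt. Since each cycle doubles the product, the retained allele fraction is r = 2^(−ΔΔCt).

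If fractions a and b of cells keep one and two copies, then r = a/2 + b and p = a + b. Hence p lies between r and min(2r, 1). For a hemizygous gene, p would equal r. A subset of N cells holds N(1 − p) mutants. Calculate this at roughly 2, 6, and 12 months.

A high p means mutant loss with outgrowth of undeleted cells, but cannot separate poor survival from poor division. For that, use young subsets with confirmed deletion. A 14-day BrdU pulse and 60-day chase helps distinguish production from persistence. Transfer dye-labeled naïve cells into Rag-deficient hosts, checking homing at day 2 and division at days 4 to 7. Test true memory by inducible deletion after a primary response.

If p is essentially zero, altered differentiation or homeostatic expansion of mutants remains plausible.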